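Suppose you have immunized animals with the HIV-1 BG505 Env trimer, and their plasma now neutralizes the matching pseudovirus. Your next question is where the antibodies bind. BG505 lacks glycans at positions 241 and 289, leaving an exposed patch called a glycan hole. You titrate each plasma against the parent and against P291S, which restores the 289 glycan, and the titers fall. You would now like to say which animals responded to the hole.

If you call them all hole responders, you may overcount the hole and miss a neighboring response entirely. P291S also blocks antibodies to C3/V4, so even complete escape cannot name the epitope. The evidence for this is narrow, and we don't know how often it happens, so check your own samples.

First, run the parent beside three separate knock-ins: S241N, P291S and T465N. Second, add mutants that individually remove glycans 339, 363 and 392, or alter 357–360 or 396. If plasma is short, keep the knock-ins, 339 and 357–360. Third, include known hole antibodies, which should tolerate most C3/V4 changes, and a broadly neutralizing antibody to reveal global sensitivity shifts. Fourth, calculate 100 × mutant ID50 / parent ID50. Flag anything below 50%, or use a lower cutoff if replicates vary nearly twofold.

Now comes the step that matters most, which is reading the results together. Loss at 241 with C3/V4 mutants largely tolerated supports the hole, although some fusion-peptide antibodies are also blocked. Loss at 357–360 or 396 tells you only "C3-region," because C3/V4 and C3/465 antibodies both suffer. Add dependence on glycans 339/392, with 241 unaffected, and you have support for guinea pig-type C3/V4. Add T465N loss instead, with 241 and 289 largely tolerated, and you favor C3/465. Be cautious there, because T465N also impairs some V1 and interface antibodies, and its ability to separate the two C3 sites is unproven.

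When both 241 and C3/V4 changes matter, score each as a possible separate response. When only 289 matters, write "P291S-sensitive, epitope unresolved."

Finally, confirm your calls. Mutate a required glycan's asparagine and its serine or threonine separately, expecting escape from both. Ask whether transplanting the candidate residues makes a related resistant strain sensitive. For monoclonals, compare negative-stain Fab footprints with references, and treat two-way competition only as support.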